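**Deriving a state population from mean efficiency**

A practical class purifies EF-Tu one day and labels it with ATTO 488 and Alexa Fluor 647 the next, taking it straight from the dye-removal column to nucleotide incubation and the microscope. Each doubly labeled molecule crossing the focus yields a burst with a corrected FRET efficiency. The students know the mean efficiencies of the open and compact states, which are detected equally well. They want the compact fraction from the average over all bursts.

Use the ordinary two-state formula, p = (Ē − E_open)/(E_compact − E_open).

Each burst comes from a compact molecule with probability p and otherwise from an open one. The average is therefore Ē = pE_compact + (1 − p)E_open, which rearranges to that formula.

Freezing and thawing labeled EF-Tu can unpredictably add a third population, a fraction f at efficiency 0.9–1. The average would then become fE_artifact + (1 − f)Ē, inflating the estimate. This protein went directly from labeling through incubation to measurement, so the freezing term is zero and the two-state result stands.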